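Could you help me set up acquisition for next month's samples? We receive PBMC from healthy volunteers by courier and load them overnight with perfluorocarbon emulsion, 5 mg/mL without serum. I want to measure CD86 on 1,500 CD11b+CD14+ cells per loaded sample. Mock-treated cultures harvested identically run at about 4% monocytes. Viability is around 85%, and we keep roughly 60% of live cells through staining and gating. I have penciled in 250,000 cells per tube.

Your tubes need about six times that many cells. This labeling can shrink the measured monocyte share by an order of magnitude while the culture looks healthy, so your 4% may become roughly 0.2–0.5%. Here is my plan.

1. Budget live events as target / (baseline × 0.05). For you, 1,500 / (0.04 × 0.05) gives 750,000.
2. Stain 750,000 / (0.85 × 0.60), or about 1.5 million cells, and stop acquisition on the monocyte gate.
3. Rehearse with loaded and mock cultures from several volunteers, including the courier delay. The 0.05 is a provisional figure with little data behind it, so replace it with something just beneath your smallest loaded-to-mock ratio.
4. Make absolute monocyte yield its own quality check. Low-attachment plastic and scraping do not guarantee recovery.
5. Inspect the emptied flasks, stain a cold EDTA rinse, and include CD64 and HLA-DR. Monocytes left behind point to adherence, while normal numbers with dim CD14 point to marker loss.

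No harvesting remedy has been validated. If cells are missing, report CD86 as describing only the recovered monocytes.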